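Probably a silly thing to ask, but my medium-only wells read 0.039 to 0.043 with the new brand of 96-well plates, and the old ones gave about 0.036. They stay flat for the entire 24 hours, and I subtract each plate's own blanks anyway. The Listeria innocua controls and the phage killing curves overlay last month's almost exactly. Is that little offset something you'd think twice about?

No, I wouldn't think twice about it. An extra 0.003 to 0.007 is the sort of difference you get from a change in plastic or base thickness, and subtracting each plate's own blanks takes care of it. Flat blanks for 24 hours and curves that overlay last month's are just what you'd want to see when changing plates.

Jot down the brand and the date you switched, and carry on as you are.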